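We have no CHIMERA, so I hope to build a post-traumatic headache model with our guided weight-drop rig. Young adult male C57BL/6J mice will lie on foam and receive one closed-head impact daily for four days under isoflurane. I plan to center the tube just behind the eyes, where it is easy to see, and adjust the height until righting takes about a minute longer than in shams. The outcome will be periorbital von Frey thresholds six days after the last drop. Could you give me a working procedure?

Settle the landing point before committing to a drop height. On CHIMERA, four daily 0.7 J impacts over bregma lower day-six thresholds in these mice by roughly 0.8 g, but the same impacts about 5 mm forward leave them near sham. Both add close to a minute to righting. Tuning to righting time could therefore give you injured mice without the allodynia you want. Your rig loads the head differently, so check whether the site effect carries over.

1. Define two midline targets, bregma and your proposed position, by measured distances from external landmarks. Confirm on a cadaver where they lie on the skull.
2. Choose one weight and height within your approved mild-injury range. Nominal energy in joules is mass in kilograms × 9.81 × height in meters. Do not assume that 0.7 J is equivalent across devices.
3. Habituate the mice, measure baseline periorbital thresholds, and randomize them to sham, bregma or the proposed position.
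4. Give the four daily drops with the same weight, height, tip and foam at both targets. Shams receive matching isoflurane and handling.
5. Align the head before every drop, ink the striking surface, and record where the mark appears.
6. Record righting time as a measure of loss of consciousness.
7. Retest thresholds six days after the last drop, with the tester blind to group and no ink marks visible.
8. Calculate each mouse's change from baseline and compare each impact group with sham. Estimate the site difference as the mean bregma change minus the mean change at the other position, with a Welch 95% confidence interval.

Standardize on bregma if it alone lowers thresholds, or take either position if both work. Should neither work, inspect placement, delivered energy and the von Frey technique before raising the weight any higher. Adopt the rig as a headache model once a verified landing point gives thresholds below sham.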